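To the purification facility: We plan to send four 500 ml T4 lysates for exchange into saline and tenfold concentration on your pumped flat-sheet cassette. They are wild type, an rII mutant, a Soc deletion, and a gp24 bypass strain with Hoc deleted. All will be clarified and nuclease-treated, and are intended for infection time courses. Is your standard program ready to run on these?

Thank you for listing the genotypes. Your plan applies one mechanical treatment to particles built from different sets of parts. A structural defect can cost nothing in a quiet tube and a good deal in harsher surroundings. Some variant proteins, for example, withstand heat normally in dilute buffer but prove less stable in concentrated polymer, probably because crowding encourages them to clump or misfold.

Your fourth strain concerns us. Hoc is usually thought nearly irrelevant to stability, yet T4 lacking both it and gp24 can lose infectivity in hollow-fiber systems, possibly for want of bracing against flow. Our cassette has a different geometry, so this is only a suspicion, but it also recirculates phage under pressure. You could receive far fewer infectious particles than you expect.

We suggest gravity size exclusion on Sepharose 4B for that strain, if you can use a dilute stock. Otherwise, hold back most of the lysate while we pilot it beside wild type at the intended pressure, flow and number of passes. Titer the input, concentrate, permeate, a system rinse and an unpumped sample in saline, multiplying each by its volume. We will run the remainder only if repeated pilots return enough infectious phage.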